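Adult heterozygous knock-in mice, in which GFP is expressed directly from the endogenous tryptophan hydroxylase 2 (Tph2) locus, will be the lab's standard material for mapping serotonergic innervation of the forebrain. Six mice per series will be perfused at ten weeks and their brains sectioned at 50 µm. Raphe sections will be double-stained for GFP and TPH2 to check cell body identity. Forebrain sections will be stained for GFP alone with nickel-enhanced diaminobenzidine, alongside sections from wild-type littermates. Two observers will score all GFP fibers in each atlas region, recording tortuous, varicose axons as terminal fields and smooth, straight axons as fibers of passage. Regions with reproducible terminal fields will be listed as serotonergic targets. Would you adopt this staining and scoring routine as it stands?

Let's start with whether a GFP fiber in the forebrain could be anything other than serotonergic, since those sections get no second label. With a Cre lineage reporter I'd worry about cells that expressed Tph2 briefly in development and stayed marked. Here, though, GFP comes straight from the locus, so at ten weeks it reflects current or recent expression, and the raphe double stain checks the identity of the source cells. Endogenous peroxidase or nonspecific antibody binding would show up in the wild-type littermates.

Could we be missing fibers instead? Soluble GFP spreads along axons, and nickel-enhanced diaminobenzidine is well suited to fine processes in 50 µm sections. The insertion may cost one functional Tph2 copy, but the other still supports serotonin synthesis, and detecting GFP doesn't depend on how much transmitter an axon holds.

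So that brings us to the scoring. GFP fills the axon along its route as well as at its destination, which would be a problem if any labeling made a region a target. The medial forebrain bundle would qualify just for carrying traffic. But you're already separating smooth, straight axons from tortuous, varicose ones, and the sections are thick enough to show a fiber's course. Some fibers will be ambiguous, though with two observers and reproducibility required across six mice, a few borderline calls won't create a terminal field.

The last thing I wonder about is that varicosities don't prove synapses. Then again, serotonin is often released from varicosities without conventional synaptic contacts, so a varicose arbor is the appropriate anatomical evidence for innervation. You're listing target regions, and that claim doesn't require identifying postsynaptic partners.

Yes, I'd adopt the routine as it stands.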